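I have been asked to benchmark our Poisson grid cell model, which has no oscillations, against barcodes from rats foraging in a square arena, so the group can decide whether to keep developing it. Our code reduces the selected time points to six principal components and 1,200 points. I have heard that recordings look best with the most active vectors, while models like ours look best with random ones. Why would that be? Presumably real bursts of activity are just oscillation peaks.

The reversal itself is solid: random points drastically weaken the recorded torus and strengthen the plain Poisson one. My explanation is on firm ground only for simulations, where adding shared oscillations at the same mean rate makes the most active vectors win, and raising rates alone does not. For the rats, I am extrapolating. Peaks might carry more regular patterns, but any common rise in gain might help too.

Either way, a single rule could rig my benchmark. I need one recording and its matched simulation, each sampled as the top 15,000 vectors and a few random sets of 15,000. I will process them identically and score H1 and H2 separately against an ideal torus.

I also need a model variant with all rates multiplied by a shared, rectified cosine sum, preserving mean rate. That responds to selection like recordings and fits them better on the most active vectors.

If the ranking or verdict moves beyond the sampling spread, my first attempt will be a full two-rule benchmark with about 20 draws and runs. The group will get both results before deciding on the model.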